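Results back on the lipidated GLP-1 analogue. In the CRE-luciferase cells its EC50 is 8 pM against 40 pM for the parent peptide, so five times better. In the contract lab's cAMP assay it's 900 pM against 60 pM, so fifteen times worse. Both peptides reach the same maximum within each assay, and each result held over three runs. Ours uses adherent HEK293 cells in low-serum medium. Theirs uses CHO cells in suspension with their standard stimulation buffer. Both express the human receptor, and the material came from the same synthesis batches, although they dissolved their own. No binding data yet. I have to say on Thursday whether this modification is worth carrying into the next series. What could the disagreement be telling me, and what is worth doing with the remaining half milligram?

My best bet is albumin binding. Stimulation buffers often contain 0.1% BSA, which binds lipidated peptides and lowers their free concentration, and your low-serum medium may offer less binding capacity. The parent differs only 1.5-fold between assays while the analogue shifts about 110-fold. If you lipidated it to extend half-life, that could be the property you wanted.

Next likeliest is loss during their dissolution or dilution, since lipidated peptides aggregate and stick to plastic. Third is timing, as a short cAMP assay favours the faster ligand, while a slower one can keep gaining apparent potency for hours as luciferase accumulates. Equal maxima and reproducible curves don't exclude this. They don't exclude an efficacy difference either, because receptor reserve can hide one.

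I'd do the following, which needs only micrograms.

1. Ask the contract lab today for their albumin type and concentration, incubation time, solvent and plasticware. Compare albumin levels, remembering that 1% FBS contributes roughly 0.025%.

2. Run both peptides in your cells without serum, with 0, 0.1 and 2% fatty-acid-free human albumin, plus their BSA condition. Use low-binding plastic and 0.1% casein or ovalbumin throughout to limit adsorption, and include semaglutide as a positive control if available. A large rightward shift for the analogue but not the parent supports albumin binding. Read matched albumin-free curves early and late, say at 3 and 8 hours, to see whether the analogue's advantage grows with time.

3. If their BSA condition doesn't reproduce much of the gap, exchange stock solutions and check concentrations by HPLC or UV. If their stock is weak in your assay too, the problem is preparation.

4. If the stocks agree or your ratio moves with time, request cAMP curves at 30 and 120 minutes in matched buffer. A narrowing gap points to kinetics, while a persistent one makes cell background and receptor binding worth examining.

Keep most of the peptide dry and frozen for plasma stability and a small pharmacokinetic study.

On Thursday, I'd recommend carrying the modification forward provisionally, without claiming a fivefold gain. Quote each ratio with its albumin level and incubation time. High albumin-free potency with a clear albumin shift would justify keeping the modification, with exposure data deciding whether the trade pays off.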